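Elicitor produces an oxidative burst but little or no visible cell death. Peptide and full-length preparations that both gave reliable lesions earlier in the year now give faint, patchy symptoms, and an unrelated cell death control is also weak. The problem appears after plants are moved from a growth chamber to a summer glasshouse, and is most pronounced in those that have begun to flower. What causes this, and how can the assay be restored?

The likeliest cause is glasshouse heat, compounded by plant age. The weak unrelated control points to a general loss of cell death competence, while the burst shows that the elicitor is still active and recognised.

- Heat suppresses many cell death responses above roughly 28 °C. Keep plants at 20 to 23 °C, ideally throughout growth, or at least from three days before infiltration until scoring.
- Flowering plants often respond weakly and infiltrate unevenly. Use young, fully expanded leaves on vegetative plants, about four to five weeks old for Nicotiana benthamiana.
- Variable humidity, drought and pests can add patchiness. Use clean, evenly watered plants at about 60 to 70% humidity.

To separate these, split young and flowering chamber plants between the chamber and glasshouse, with four to six per group. After three days, infiltrate elicitor, the cell death control and buffer into each test leaf, and score daily for a week. Failure only in the glasshouse implicates the environment, while failure in flowering plants at both sites implicates age. Log temperature at leaf height, since the glasshouse sensor can miss afternoon peaks.

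Sow a fresh batch now. If chamber space is short, use an air conditioned room with lights. If lesions remain faint in young, cool plants, run a dose series with fresh aliquots and measure ion leakage to detect partial death.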